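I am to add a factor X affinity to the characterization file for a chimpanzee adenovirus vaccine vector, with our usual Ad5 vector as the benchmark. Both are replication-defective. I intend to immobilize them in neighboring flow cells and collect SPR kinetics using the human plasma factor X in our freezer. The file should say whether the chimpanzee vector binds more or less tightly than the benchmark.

Good Ad5 curves would tempt me to trust the whole run, yet they can't vouch for the next flow cell. Commercial factor X from plasma can carry protease traces and can distort SPR on certain types, though the first may not explain the second. The passing report involved species C, which leaves my chimpanzee vector an open case.

So I need two aliquots. One gets GGACK, which irreversibly inhibits factor Xa, at 125 µM for half an hour on ice. The other gets identical handling without inhibitor. I'll dialyze them in separate beakers at 4°C, dialyze the vectors into the same buffer, and read the factor X concentrations at 280 nm. Each aliquot then goes repeatedly over fresh surfaces of both vectors.

Stable agreement lets me file the comparison. Stable disagreement leaves that affinity unresolved, because GGACK might have changed the protein itself. Bad curves from both send me looking at leftover protease, aggregates and the chip. If just the inhibited aliquot runs well, I'll use it for both vectors, benchmark included.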